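Dear student,

Why would cells tolerate a large dose of plant extract and leak at a smaller one? It can happen when an ethanol extract is added to watery medium, possibly because its harmful components precipitate when plentiful. With poorly soluble materials generally, what you add may rise while what is available falls.

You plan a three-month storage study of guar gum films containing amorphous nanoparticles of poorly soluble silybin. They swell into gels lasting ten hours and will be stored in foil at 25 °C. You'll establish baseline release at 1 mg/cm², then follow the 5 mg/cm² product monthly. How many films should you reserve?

That number depends on a baseline borrowed across loadings, just as one might borrow tolerance across doses. Silybin is your extract, and the gel is your medium. Poor release present from the first day could be mistaken for ageing.

Amorphous curcumin nanoparticles in a slowly disintegrating gel can release fewer total milligrams when loading rises, probably by precipitating there. Yours may or may not, so first compare three fresh films at each loading, by mass released in four hours. If the heavier ones deliver less, try faster-disintegrating hydroxypropyl starch, which rescues curcumin release where plasticizer changes and low-load additives fail. Then reserve, say, six films per time point of whichever formulation works at 5 mg/cm², including its own day-zero set.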